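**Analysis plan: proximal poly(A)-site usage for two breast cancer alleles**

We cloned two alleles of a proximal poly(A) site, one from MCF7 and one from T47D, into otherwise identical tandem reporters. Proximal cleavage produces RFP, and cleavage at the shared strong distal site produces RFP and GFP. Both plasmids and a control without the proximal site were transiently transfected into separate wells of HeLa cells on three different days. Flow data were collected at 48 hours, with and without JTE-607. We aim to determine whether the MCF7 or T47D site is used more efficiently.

**Suitability of the data.** Transient reporters can understate differences between host cell lines, and a comparison of hosts would call for genomic integration with piggyBac. Here, MCF7 and T47D supplied only the cloned DNA. Every measurement was made in HeLa, so the task is to rank two sites within one line. Transient transfection is adequate for that purpose, and we will analyse the existing data.

**Steps.**

1. We will gate on intact single cells, apply compensation, and define RFP-positive cells against the untransfected background. The same gates will apply to both alleles.
2. We will confirm that GFP is measurable above background for each reporter. Efficient proximal sites leave little long isoform, and two sites at the detection floor cannot be ranked.
3. We will compute log2(RFP/GFP) for each RFP-positive cell and take the median for each well.
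4. We will subtract the value of the control plasmid from the same day and treatment. A higher score will indicate greater use of the proximal site.
5. Using untreated wells, we will subtract the T47D allele's score from the MCF7 allele's score for each day. We will report all three differences, their mean and a 95% confidence interval. Independent transfections will be the replicates, and individual cells will not count towards the sample size.
6. We will check that JTE-607 lowers the scores, as expected if the colour ratio reflects cleavage.

**Interpretation.** An interval wholly above zero will identify the MCF7 allele as the stronger site, and one wholly below zero will identify the T47D allele. If it spans zero, we will report the ranking as unresolved and state how large a difference remains compatible with the data. The conclusion will concern the relative strength of the two cloned sites in HeLa cells. No stable pools are needed to reach it.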